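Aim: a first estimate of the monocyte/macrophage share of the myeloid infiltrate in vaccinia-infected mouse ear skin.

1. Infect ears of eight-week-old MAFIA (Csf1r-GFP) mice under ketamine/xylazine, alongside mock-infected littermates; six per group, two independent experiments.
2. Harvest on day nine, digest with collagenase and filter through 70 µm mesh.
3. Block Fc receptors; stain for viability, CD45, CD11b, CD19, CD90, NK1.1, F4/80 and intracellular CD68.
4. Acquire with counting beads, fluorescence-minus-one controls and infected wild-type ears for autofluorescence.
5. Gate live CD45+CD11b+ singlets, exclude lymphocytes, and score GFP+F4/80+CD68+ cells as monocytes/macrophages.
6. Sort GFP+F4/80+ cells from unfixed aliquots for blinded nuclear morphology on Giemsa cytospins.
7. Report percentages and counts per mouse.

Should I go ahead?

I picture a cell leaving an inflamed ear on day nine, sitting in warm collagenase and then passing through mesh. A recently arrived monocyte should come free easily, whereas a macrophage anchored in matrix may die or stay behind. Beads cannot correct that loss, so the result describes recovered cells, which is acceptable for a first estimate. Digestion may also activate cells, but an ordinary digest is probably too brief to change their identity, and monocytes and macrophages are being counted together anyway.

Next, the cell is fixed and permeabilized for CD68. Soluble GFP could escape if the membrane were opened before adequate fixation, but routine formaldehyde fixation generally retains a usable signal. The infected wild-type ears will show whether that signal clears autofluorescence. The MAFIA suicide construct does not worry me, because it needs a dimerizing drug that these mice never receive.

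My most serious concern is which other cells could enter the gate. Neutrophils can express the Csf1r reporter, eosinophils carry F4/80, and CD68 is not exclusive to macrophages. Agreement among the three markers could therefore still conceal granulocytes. The cytospins would expose cells with typical segmented nuclei or eosinophilic granules, but would a clean slide prove the reverse? Only if every mononuclear cell in this gate were a monocyte or macrophage, and I have no lineage marker with which to check that.

Deduction takes me no further. What has been observed experimentally in infected ear skin, though the evidence is still thin, is that Ly6G+ cells can look mononuclear while expressing the reporter, F4/80 and CD68 together. They accumulate after monocytes and can be the largest population in the second week. Their lineage is unsettled, but a monocyte origin is unlikely. At day nine, I would risk counting them all as macrophages and having the morphology agree.

I would go ahead only after adding Ly6G (clone 1A8) and Ly6C to both the analysis and the sort. I would count Ly6G+ cells as their own population and report Ly6G− triple-positive cells as the monocyte/macrophage share of the myeloid gate.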